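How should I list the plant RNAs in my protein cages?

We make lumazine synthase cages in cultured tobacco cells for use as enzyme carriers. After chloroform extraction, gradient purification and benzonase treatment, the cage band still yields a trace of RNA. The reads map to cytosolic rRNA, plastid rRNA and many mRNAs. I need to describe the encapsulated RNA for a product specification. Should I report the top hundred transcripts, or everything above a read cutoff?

The customary approach counts whatever survives nuclease in the band as contents, but cellular complexes can survive extraction, travel to the same position and possibly shield their own RNA. With nearly empty cages, either of your lists could be mostly background. What matters most is measuring what your purification delivers without cages.

1. Grow equal numbers of expressing and empty-vector cells, ideally as three independent pairs, and purify them side by side.
2. Line up the tubes and draw the control at the height of each cage band, even if it looks clear. Background changes along the gradient, and neither buffer nor whole-cell RNA represents it.
3. Dialyze, digest, extract and sequence everything alike. Note the yields, since autoscaled traces exaggerate tiny amounts.
4. Compare counts in edgeR. Enrichment is roughly cage counts per million (CPM) over control CPM. Start by requiring CPM above 1 in at least two samples, Benjamini–Hochberg adjusted p below 0.01, at least eightfold enrichment and mean cage log2 CPM above 0.5. Be stricter if controls compared with each other give hits.
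5. Measure candidates and rRNA by RT-qPCR in equal volumes of paired fractions, because matching proportions can hide different quantities.
6. Sequence total RNA from both cultures to see whether abundance or induction explains apparent selectivity.
7. Look for cellular complexes in both fractions by electron microscopy. Score at least 100 cages per preparation as full, empty or indeterminate, since a few full ones could supply much of the RNA. Reband and remeasure RNA per unit of cage protein. A steep drop suggests carryover.
8. Open the cages and check that candidates become digestible. Treat the control likewise, as disruption may also expose RNA in cellular complexes.

In your specification, call unenriched RNA indistinguishable from background, while allowing that nonselective capture remains possible. Evidence for this background comes from a narrow setting, so your own controls must establish its size in tobacco.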